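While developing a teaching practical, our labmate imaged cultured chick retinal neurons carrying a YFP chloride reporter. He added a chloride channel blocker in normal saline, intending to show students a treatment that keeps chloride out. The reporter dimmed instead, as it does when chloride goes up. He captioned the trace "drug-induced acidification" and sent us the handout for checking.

The caption is premature. Closing one chloride pathway can depolarize a neuron and drive chloride inward through others, provided voltage lies above the chloride reversal potential. Whether these retinal cells behave that way needs testing.

He should add the blocker again with external chloride lowered to about 8 mM by gluconate replacement, and separately measure its effect on voltage in current clamp. Depolarization, together with dimming that disappears in low chloride, would favour real entry. Persistent dimming would suggest acidification or optical interference, which a pH indicator can help distinguish.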